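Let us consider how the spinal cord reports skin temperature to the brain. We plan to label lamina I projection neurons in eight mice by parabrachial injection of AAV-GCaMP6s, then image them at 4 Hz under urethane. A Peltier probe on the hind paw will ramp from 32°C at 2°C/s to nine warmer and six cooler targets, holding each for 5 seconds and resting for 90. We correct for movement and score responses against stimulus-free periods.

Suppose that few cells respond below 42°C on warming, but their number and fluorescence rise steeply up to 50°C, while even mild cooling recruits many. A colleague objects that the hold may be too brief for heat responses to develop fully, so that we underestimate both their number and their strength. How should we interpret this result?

We should take the result at face value: under these conditions, lamina I spinoparabrachial neurons are sensitive to mild cooling, respond little to innocuous warmth, and signal noxious heat through both the number of active cells and the strength of their responses.

To change this picture, the hold would have to be short compared with the time a response needs to develop. Heat reaches superficial nerve endings within roughly a second, even slow C fibres conduct from paw to cord in about a tenth of a second, and GCaMP6s rises within roughly a second of the onset of firing. Five seconds comfortably covers these delays and gives us 20 frames at the target temperature.

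The ramp adds further time. We take 5 seconds to reach 42°C and 9 seconds to reach 50°C, so on the hottest trial the probe is at or above 42°C for 9 seconds before the hold ends. The strong response to mild cooling also shows that the same hold and imaging method can detect responses to small temperature changes.

Much longer heating might raise some amplitudes through summation or sensitisation, but we would then be asking about sustained heat and, at 50°C, tissue injury. We can keep the 5-second hold and report the steep rise above about 42°C as graded coding of noxious heat, in line with the thresholds of heat nociceptors.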